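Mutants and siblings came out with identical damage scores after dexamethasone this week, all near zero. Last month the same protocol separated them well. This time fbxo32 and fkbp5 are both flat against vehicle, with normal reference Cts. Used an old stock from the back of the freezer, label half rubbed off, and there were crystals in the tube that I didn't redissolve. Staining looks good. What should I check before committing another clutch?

Replace the dexamethasone first, because the animals almost certainly never got an effective dose. Flat fkbp5 with normal reference Cts means the glucocorticoid response wasn't triggered, so this run says nothing against last month's result. The crystals suggest that the drug had come out of solution, and with that label its identity and concentration are doubtful too. Discard the tube rather than trying to rescue it.

Make fresh stock from powder, matching last month's solvent and concentration. For reference, 10 mM is 3.9 mg/ml and dissolves readily in dry DMSO. Check whether the protocol used plain dexamethasone or the water-soluble phosphate, since they aren't interchangeable by weight. Freeze dated, single-use aliquots at −20 °C, and warm and vortex each until clear. Dilute into warm medium while mixing, look for precipitate, and match the vehicle, ideally at 0.1% or less.

Before using another clutch, treat a few pools of spare wild types with your usual dose or vehicle for about six hours and measure fkbp5. It should rise severalfold, and responds faster and more reliably than fbxo32. Run last month's treated and vehicle cDNA alongside if you still have it.

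If fkbp5 rises, go ahead with the protocol unchanged. If only the old cDNA shows induction, recheck the dilution and try another lot of powder. If neither does, check the primers and qPCR setup.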